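A leaky layer of brain blood vessel cells looks like successful inflammation. Yet when such cells are derived from stem cells and grown without serum, inflammatory signals at doses customary elsewhere destroy parts of the layer. Nobody knows why they are so sensitive.

Similarly, a toxic protein delivered by gene vector can seem to travel between neurons, when dying nerve endings are possibly just spilling the vector onto their neighbours. In both cases, injury can pass for the process being studied.

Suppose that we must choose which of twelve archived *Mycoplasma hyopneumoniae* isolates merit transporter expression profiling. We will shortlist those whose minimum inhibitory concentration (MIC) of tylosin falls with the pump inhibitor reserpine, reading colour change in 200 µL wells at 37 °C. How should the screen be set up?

Here too, the cells must withstand a treatment in order to report on it, and damage can imitate success. Reserpine corresponds to the inflammatory signals or the toxic protein, although the false signal comes from slow growth, with no need for leakage. Sluggish cultures make less acid, so MICs can read low and the wrong isolates reach the shortlist.

The 20 µg/mL used in other mycoplasmas itself inhibits this species. Start at 5 µg/mL, which spares growth in the few strains examined and can still lower macrolide MICs several hundredfold. Give every isolate reserpine-only and matched solvent-only wells. Shortlist it when those wells turn together and its MIC reproducibly falls at least fourfold. If the reserpine-only well lags, retest at a lower dose.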